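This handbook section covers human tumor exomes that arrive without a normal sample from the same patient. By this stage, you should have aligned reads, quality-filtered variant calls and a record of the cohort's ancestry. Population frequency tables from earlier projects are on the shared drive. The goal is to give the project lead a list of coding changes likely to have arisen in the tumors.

1. Install the current gnomAD release before reusing stored tables. Older releases omit some very common alleles, which then imitate recurrent mutations.
2. Normalize calls and leave unmatched frequencies blank, because absence does not establish rarity.
3. Exclude variants above 5% in any ancestry-matched exome, genome or local database, because each has gaps.
4. Count exclusions under the old and new releases. Allow for tens of percent more, but measure it, because that estimate has limited support.
5. Call the remainder candidates, because only matched normals confirm somatic origin.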